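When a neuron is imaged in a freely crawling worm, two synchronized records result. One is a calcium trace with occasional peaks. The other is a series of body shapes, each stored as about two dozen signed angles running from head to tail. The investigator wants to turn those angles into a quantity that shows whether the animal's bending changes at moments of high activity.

Propulsion and steering bend the same body, so write posture as θ = u + r. A travelling wave combines two fixed shapes, approximated by the leading principal components of wild-type posture. Hence undulation is u = (θ·e₁)e₁ + (θ·e₂)e₂, leaving turning as r = θ − u.

Their sizes tend to vary inversely, so Σ|θᵢ| can hold still while both change. Signed averaging cancels opposite sides, and phase tests need consistent timing within the cycle. Therefore take magnitudes after separating: average Σ|uᵢ| and Σ|rᵢ| individually around calcium peaks, using forward crawling to exclude reversal and pause signals.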